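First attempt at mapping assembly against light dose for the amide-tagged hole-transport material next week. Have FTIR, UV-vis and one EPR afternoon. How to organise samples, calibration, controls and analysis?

Build the week around one dose series, using FTIR for hydrogen bonding, UV-vis for oxidation, and EPR to calibrate the optical radical signal. I'm assuming solution samples in which light generates radical cations. Free N–H loss then gives only an upper bound on bonding. In triarylamine amides, a few percent of radicals can alter the spectra of several times as many molecules, apparently through mixed-valence association, so subtracting the radical fraction won't correct it.

Use day one for a UV-vis pilot to find the saturating dose and how long the changes survive in the dark. Run the main series next, and put EPR last.

- For samples, start at 1 to 3 mM in dry, alcohol-free solvent, ideally with both free and bonded N–H visible. Use separate sealed aliquots for zero and six doubling doses, repeated from three stocks. Keep volume, stirring, atmosphere, temperature and measurement delay fixed.
- For dose, measure irradiance at the sample position with the LED warmed up, multiply by time, and correct for the fraction absorbed. Ferrioxalate actinometry is better for awkward geometries under UV or blue light.
- For spectra, try a 0.5 to 1 mm calcium fluoride cell for both techniques, going thinner if UV-vis saturates. Avoid diluting, which changes assembly. Recheck UV-vis after FTIR to catch drift.
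- For controls, include dark samples of matching age and thermal history, irradiated solvent and, if available, an analogue without N–H. Repeat one dose at half power for twice as long to expose heating or slow assembly.
- For EPR, take a blank, zero and four doses, a duplicate and a fresh TEMPO standard. Match solvent, tubes and fill height, check for microwave saturation, and record each sample's UV-vis just beforehand. If the radical decays quickly, irradiate beside the instrument.

Integrate with fixed baselines, referencing free N–H to a dilute, unassociated dark sample. Convert EPR double integrals to spins per molecule, then plot maximum bonded fraction against both dose and radical fraction. Optical growth without extra spins may mean radical pairing or photoproducts.

Oxidised and mixed-valence triarylamine amides absorb near 3200 and 1566 cm⁻¹, so don't count those bands as bonding. Your compound may differ, so check which bands track the radical signal. Chloride from chlorinated solvents can also shift N–H bands. Claim hydrogen-bonded assembly only if the ordinary bonded bands, near 3290 and 1655 cm⁻¹, grow beyond the dark control and prompt scattering or microscopy on the endpoints agrees.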